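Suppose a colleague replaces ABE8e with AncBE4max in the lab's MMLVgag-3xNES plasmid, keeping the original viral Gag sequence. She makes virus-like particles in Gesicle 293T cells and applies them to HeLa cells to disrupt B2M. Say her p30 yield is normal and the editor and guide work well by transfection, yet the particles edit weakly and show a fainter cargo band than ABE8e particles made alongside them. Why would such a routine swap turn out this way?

She should human-codon-optimize the fusion's Gag and leave the Gag-Pol helper unchanged. With this fusion and producer line, the native Gag coding sequence limits editor supply, so a competent enzyme looks weak. Success with ABE8e never established how much AncBE4max she would get. Recoding roughly doubles editor content and raises editing in cultured cells, severalfold at best. Whether it fills each particle better or yields more editor-bearing particles is unsettled. She should keep her deaminase and compare independent native and recoded preparations at nonsaturating doses, at B2M and a few other sites.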